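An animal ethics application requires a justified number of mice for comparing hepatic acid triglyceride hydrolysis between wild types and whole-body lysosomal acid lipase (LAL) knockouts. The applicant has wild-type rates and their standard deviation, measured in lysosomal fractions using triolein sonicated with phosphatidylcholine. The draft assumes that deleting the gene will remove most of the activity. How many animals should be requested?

Begin with what produces a rate. Let L be fully stimulated LAL activity, f the fraction that an emulsion supports, and R the contribution of other acid lipases. Then:

Wild-type rate = fL + R(WT)

Knockout rate = R(KO)

Δ = fL − [R(KO) − R(WT)]

LAL depends on negatively charged phospholipids, so phosphatidylcholine alone lowers f while R persists. Compensation or altered fraction composition may also raise R(KO). Thus Δ can approach zero, with knockouts retaining essentially the whole wild-type rate.

For 80% power, n ≈ 16(SD/Δ)² + 1 per group. As Δ vanishes, n grows without limit, so the useful move is to raise f.

Prepare 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Pilot both genotypes on this and on the phosphatidylcholine-only substrate, which favours R. Subtracting rates with 20 µM Lalistat 2 from vehicle rates estimates fL. Near-total cancellation has little evidence behind it, and this pilot tests it locally. Calculate the request from the Δ and SD obtained with the charged emulsion.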